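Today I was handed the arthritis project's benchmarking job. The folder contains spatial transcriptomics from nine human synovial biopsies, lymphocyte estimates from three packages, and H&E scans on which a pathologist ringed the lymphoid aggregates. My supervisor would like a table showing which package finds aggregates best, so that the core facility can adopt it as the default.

The rings tell me where someone saw an aggregate. They don't tell me that the remaining tissue was cleared. If a whole aggregate was skipped, my table would punish the package that found it, so I need to check the disagreements first, even in biopsies without rings.

I'll view the estimates beside an image-only lymphocyte map, then gather unringed spots above Q3 + 1.5 × IQR per slide, from all three packages. Sending only those for review would give me nothing to compare against. I'll add a matching number of random other spots and some ringed ones, shuffle the spot-sized crops, and keep the key and predictions to myself while another pathologist grades infiltration from 1 to 3.

If my candidates beat the random spots on a one-sided rank-sum test and look like the ringed ones, I have evidence of skipped aggregates. If they look random, the packages are probably wrong there.

I'm fixing grade 3 as positive now. The table gets three columns: original labels, reviewed spots corrected, and disputed spots left out. If their rankings disagree, I can't recommend a default yet.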